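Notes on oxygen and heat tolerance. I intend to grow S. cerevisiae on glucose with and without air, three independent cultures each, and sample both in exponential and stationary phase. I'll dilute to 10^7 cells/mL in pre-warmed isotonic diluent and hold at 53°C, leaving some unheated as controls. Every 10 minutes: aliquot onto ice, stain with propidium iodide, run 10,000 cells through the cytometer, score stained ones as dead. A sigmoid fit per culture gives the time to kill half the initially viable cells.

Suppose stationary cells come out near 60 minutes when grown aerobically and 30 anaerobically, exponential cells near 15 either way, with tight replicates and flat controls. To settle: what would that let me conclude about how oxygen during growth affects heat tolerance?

The conclusion would be that the effect of oxygen depends on growth phase. Stationary cells grown with air last about twice as long at 53°C as those grown without it, whereas exponential cells show no detectable difference. Put another way, entering stationary phase raises the half-kill time about fourfold with air and twofold without.

Tight replicates from three independent cultures make a 30-minute gap convincing, and it spans three sampling intervals. Flat controls show that the diluent and handling alone are not killing cells.

Could the gap come from using propidium iodide, which scores membrane failure? A metabolic stain might put the midpoints somewhat earlier or later, since cell functions do not all fail together. But every culture is scored at the same endpoint, so a shared offset would preserve the ranking. To create this result, dye entry would have to lag metabolic death by an extra half hour or so specifically in aerobic stationary cells, or precede it by as much in anaerobic ones. Nothing here suggests that, and the matching exponential curves argue against a general staining difference due to anaerobic membranes. Staining after cooling also limits uptake through leaks that exist only while cells are hot.

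I'll report the values as half-kill times by membrane integrity: about 60 versus 30 minutes in stationary phase and 15 in exponential phase. Aerobic growth enhances the heat tolerance that cells acquire in stationary phase.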